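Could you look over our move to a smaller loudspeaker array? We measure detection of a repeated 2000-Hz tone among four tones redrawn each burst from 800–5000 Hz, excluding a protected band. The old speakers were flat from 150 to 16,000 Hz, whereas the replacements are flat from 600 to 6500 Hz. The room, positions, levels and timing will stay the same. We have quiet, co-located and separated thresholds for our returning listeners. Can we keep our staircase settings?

Yes, you can keep them after routine calibration. A bandwidth change becomes a concern when it takes sparse, random masker tones that were spread widely and confines them to about three octaves around the signal. Listeners can then lose their easy separation of signal from masker, and thresholds may rise far more than tone density suggests.

Your tones are drawn from 800–5000 Hz, which fits inside the flat region of both sets of speakers. Listeners will receive the same frequency distribution as before. Whatever difficulty that range causes is already included in your existing thresholds, so handle this as an ordinary equipment replacement.

1. Put a measurement microphone at the center of the head position and measure each speaker across 800–5000 Hz. Equalize any departures beyond your usual tolerance.

2. Set the signal and individual masker tones to their previous sound pressure levels. The new speakers may differ in sensitivity, so derive fresh calibration values.

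3. Play the masker with the highest signal level your tracks allow. Check the recording for clipping, rattles and distortion, particularly inside the protected band.

4. Confirm the speaker angles, distances and onset timing across channels.

5. Load your existing starting levels, step sizes, limits and stopping rule. Give returning listeners their normal warm-up, then measure quiet, co-located and separated thresholds in your usual balanced order.

6. Calculate masking as masked minus quiet threshold, and spatial release as co-located minus separated threshold. Compare each listener's values with their earlier ones.

Expect agreement within your normal retest variation, allowing for some improvement with practice. If everyone shifts by a similar amount, including in quiet, recheck the calibration. Otherwise, carry on collecting data with the present protocol.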